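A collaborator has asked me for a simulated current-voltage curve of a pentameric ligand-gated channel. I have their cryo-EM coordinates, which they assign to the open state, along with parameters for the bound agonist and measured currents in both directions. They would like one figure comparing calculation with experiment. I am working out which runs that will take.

An open gate does not guarantee open entrances. Ions may arrive mainly between the extracellular subunits, which cryo-EM models can pack too tightly. If I lock that packing in, I risk artificial rectification and a severalfold shortfall in inward current. I therefore need roughly a microsecond per replicate without voltage or backbone restraints, keeping the agonist gently attached. From the settled portions I'll pick two or more representative, still-open snapshots as backbone restraint targets for the voltage runs. Support for this is thin, and outward current may overshoot, so I'll compare each slope with experiment.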